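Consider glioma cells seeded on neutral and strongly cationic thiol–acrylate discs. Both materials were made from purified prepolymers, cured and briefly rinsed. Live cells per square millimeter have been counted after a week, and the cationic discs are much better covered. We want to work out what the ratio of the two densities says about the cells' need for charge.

Write density as D = A × S, where A is what a clean network supports and S is the fraction remaining after suppression, probably by residues. Then D(cationic)/D(neutral) = [A(cationic)/A(neutral)] × [S(cationic)/S(neutral)]. If strong charge masks suppression, the second factor alone can reach roughly ten, despite purified prepolymers.

To move S toward one, dialyze finished discs for several days, changing the water daily. Seed them beside rinsed discs, disinfected identically. If neutral gels recover and the ratio approaches one, charge is unnecessary. The mechanism remains unproven, but this comparison directly tests processing.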